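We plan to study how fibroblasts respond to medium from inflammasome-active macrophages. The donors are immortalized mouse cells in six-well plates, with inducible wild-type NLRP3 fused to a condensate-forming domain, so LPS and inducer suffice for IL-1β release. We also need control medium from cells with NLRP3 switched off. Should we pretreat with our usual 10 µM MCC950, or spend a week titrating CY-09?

Your choice turns on the fact that you activate the protein by crowding it together. An inhibitor that works by holding a protein in its resting shape can lose its grip when forced assembly favours another shape.

MCC950 holds NLRP3's NACHT domain closed, and your condensates probably loosen that closed state. The control medium could then contain as much IL-1β as the test medium. The fibroblasts would respond alike to both, and you would wrongly decide that inflammasome products don't matter to them.

Spend the week. In these macrophages, a condensate fusion that signals without a trigger can resist 10 µM MCC950 despite its wild-type sequence, even with drug present before expression. It still signals through NACHT, and other NLRP3 inhibitors still suppress it. Add CY-09 at 1.5–6 µM, 30 minutes before LPS and inducer, and measure IL-1β against vehicle about 11 hours later. Choose a dose that suppresses your fusion but spares cells expressing a trimerized pyrin domain, which signals without NACHT. Then add the same dose to the test medium after harvest, so that both sets of fibroblasts meet the drug.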